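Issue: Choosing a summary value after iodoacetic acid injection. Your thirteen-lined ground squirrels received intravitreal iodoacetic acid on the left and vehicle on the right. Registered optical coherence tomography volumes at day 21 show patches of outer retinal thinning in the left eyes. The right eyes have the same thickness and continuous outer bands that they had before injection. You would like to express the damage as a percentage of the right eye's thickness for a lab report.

Assessment: That percentage is suitable here. A between-eye ratio becomes misleading when the treatment also harms the eye in the denominator. This can happen in ground squirrels after damaging doses of sodium nitroprusside, making the drug seem weaker than it is. Iodoacetic acid is not known to do this, although the evidence is sparse. What settles the matter is that your right eyes still match their own preinjection scans in both thickness and structure. There is no loss on that side to cancel out loss on the left.

Action: Proceed with the paired analysis.

1. Measure outer retinal thickness on the same grid of corresponding locations in both eyes, with the grader unaware of treatment. Avoid choosing only the worst patches.
2. Average the locations within each eye.
3. Calculate percentage thinning as 100 × (1 − left thickness/right thickness) for each squirrel.
4. Report the mean and confidence interval across squirrels, together with lesion extent.

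Mention in the report that the vehicle eyes were stable. This comparison needs no correction or additional animals.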